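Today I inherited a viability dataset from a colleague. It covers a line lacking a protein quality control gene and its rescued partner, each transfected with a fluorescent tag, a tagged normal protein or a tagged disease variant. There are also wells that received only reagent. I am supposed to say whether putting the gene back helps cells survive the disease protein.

My instinct is to divide by the tag, but these knockout cells might struggle with any overexpressed protein. If the control kills only them, their ratio rises and the rescue shrinks from view.

So I will first compute viable fraction with construct divided by viable fraction with reagent alone, line by line, including the tag and normal protein. A control earns its place as denominator only if it stays near one in both lines. Otherwise I will report the reagent-based values, with the controls alongside the disease variant.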